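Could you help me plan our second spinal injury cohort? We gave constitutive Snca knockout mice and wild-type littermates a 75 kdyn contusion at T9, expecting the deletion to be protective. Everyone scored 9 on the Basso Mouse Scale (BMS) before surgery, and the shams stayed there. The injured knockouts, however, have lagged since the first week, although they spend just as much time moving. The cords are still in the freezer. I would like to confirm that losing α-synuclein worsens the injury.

Reporting a worse injury now could mistake weak drive for lost tissue. These knockouts can trail by about two BMS points while retaining more axons, probably because injury makes stepping more dependent on dopamine. Normal shams and activity cannot exclude this.

Bypass dopamine release with a direct agonist:

1. Keep drug-free scores for the recovery curve.
2. On days 7 and 14, score both genotypes, then inject the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally) or randomly assigned vehicle.
3. Have the same blinded raters rescore 15 minutes later, noting plantar stepping (BMS of at least 4).
4. Record movement time for 10 minutes with and without drug.
5. Calculate each mouse's post-injection minus pre-injection score and test the genotype-by-treatment interaction.

A transient gain confined to knockouts, without extra activity, suggests surviving circuits that lack drive. No gain leaves damage, dose and other transmitters unresolved. Evidence for this test is thin, so keep the vehicle groups. Judge protection separately by counting axons and neurons out to about 600 µm from the epicentre, analysed by sex.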